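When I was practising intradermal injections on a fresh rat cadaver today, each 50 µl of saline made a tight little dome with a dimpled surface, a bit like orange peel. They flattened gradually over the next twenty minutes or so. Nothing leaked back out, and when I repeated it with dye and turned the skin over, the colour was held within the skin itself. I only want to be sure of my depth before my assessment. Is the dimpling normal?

Yes, the dimpling is normal, and it is the classic sign of a good intradermal injection. Fluid swells the dense dermis while the hair follicles tether the surface, which gives the orange peel look. A tight dome, no leakage and dye held within the skin all confirm your depth, and flattening over twenty minutes is just the saline spreading.

If you had gone subcutaneously, the plunger would have moved easily, any swelling would have been soft and poorly defined, and the dye would have spread through the loose tissue underneath. Too shallow an injection usually leaks because the bevel isn't fully buried.

For the assessment, keep doing the same thing. The usual approach is to stretch the clipped skin, insert a 27 to 30G needle bevel up and almost flat, advance a millimetre or two beyond burying the bevel, and inject slowly against firm resistance. Pause for a few seconds before withdrawing, and don't rub the site. If no bleb appears, stop and choose a fresh spot at least a centimetre away.

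A handy check to show your assessor is to slide the skin gently, since an intradermal bleb moves with it. In a live rat the bleb may fade at a different rate, so judge it by how it looks as it forms.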